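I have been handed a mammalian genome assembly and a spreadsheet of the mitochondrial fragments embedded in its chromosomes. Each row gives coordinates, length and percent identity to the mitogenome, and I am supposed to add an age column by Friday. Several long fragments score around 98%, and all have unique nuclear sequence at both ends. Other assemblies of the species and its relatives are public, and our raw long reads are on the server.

I should compare each fragment's identity across independent assemblies before filling in any ages. The unique ends only tell me that the address is right. Plentiful mitochondrial reads may have replaced the interior during assembly or polishing, and turning 10% divergence into 2% would cut my estimate about fivefold. That explanation is unproven, and I expect most rows to hold up, but I cannot tell which from this spreadsheet.

So I will pull out each orthologue by its flanks, align them all to one doubled mitogenome, and give every assembly its own identity column. Any copy standing several points above the others gets rebuilt from flank-anchored raw reads. Whatever I cannot corroborate gets the label "unverified, possibly much older."

Would counting diagnostic sites spare me this? No, because replaced bases would bias that too.

For confirmed recent copies I will use (1 − f) × T, where T is the age of the reconstructed mitochondrial ancestor and f is the share of ancestor-to-modern changes that the fragment carries. I will enter ranges, checked against which relatives share the insertion.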